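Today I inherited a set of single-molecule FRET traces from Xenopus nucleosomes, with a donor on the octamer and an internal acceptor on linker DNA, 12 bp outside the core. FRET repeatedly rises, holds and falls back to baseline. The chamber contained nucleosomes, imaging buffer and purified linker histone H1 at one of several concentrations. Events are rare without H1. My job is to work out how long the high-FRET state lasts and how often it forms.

Repeated rises and resets from a linker dye would concern me if a remodeller were pulling that dye into the wrapped core. The label might then impede sliding, making the resets abortive attempts. Reports on this are sparse and inconsistent, so anyone in that position should check by comparing labelled and unlabelled substrates in a gel sliding assay.

The only protein added here is H1, which has no motor. It binds and draws the linkers together, while my acceptor stays outside the core. A binding-induced FRET change is exactly what I have been asked to measure, so I need no sliding gel or ATP controls.

I will go ahead with a normal two-state analysis. After choosing one octamer labelling class and discarding blinks and bleached segments, I will assign high and low states and collect their dwell times. If each distribution is a single exponential, the rate of leaving that state is the reciprocal of its fitted lifetime. Then I will report the high-state lifetime and plot the formation rate against H1 concentration.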